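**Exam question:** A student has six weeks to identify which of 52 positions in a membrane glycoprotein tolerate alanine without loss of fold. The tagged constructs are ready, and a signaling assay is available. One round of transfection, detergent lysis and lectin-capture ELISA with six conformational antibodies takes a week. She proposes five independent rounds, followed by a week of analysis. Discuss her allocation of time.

**Model answer:** All her replicates share one sample preparation, which removes the protein from the environment of interest. Repetition reduces scatter, but any influence of the preparation recurs in every round and never appears in the error bars.

Here each round examines solubilized, captured protein. In some regions this can make far fewer mutants look misfolded than staining of cells does. Neither the reason nor how often it happens is known. Five concordant rounds could thus give her great confidence in an overlong list of tolerant positions.

Because lysate binding alone cannot show that a fold tolerates substitution, some weeks must go to membrane-associated protein. She should spend two on ELISA and two on flow cytometry of fixed, permeabilized cells, testing all 52 mutants with titrated antibodies. In each format, she should exclude mutants expressing below about 40% of wild type and flag those with all six antibodies below 50%.

Week five should go to repeating borderline disagreements and testing discordant mutants for signaling, although lost function would not prove misfolding. The final analysis should report each position as retained in both formats, impaired in both, or format-dependent.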